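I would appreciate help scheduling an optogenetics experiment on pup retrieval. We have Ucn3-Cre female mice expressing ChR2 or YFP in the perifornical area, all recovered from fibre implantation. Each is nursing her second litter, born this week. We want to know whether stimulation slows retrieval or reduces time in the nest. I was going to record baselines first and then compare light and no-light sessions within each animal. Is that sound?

Yes, go ahead with your baselines. They are a hazard in pup-naive virgins, where a first unstimulated encounter can teach parenting that stimulation later fails to override. Your females are nursing their second litters. Their parenting is already established, so there is no first encounter to protect, and baselines will give you a useful reference.

1. Habituate each dam to the room and tether until she moves and nurses normally.
2. Record two tethered baseline sessions without light, and check that retrieval is reasonably stable. Fix any exclusion criteria beforehand and apply them to both groups.
3. Give each dam one ON and one OFF session, a day apart. Randomly assign half of each viral group to each order, and use identical light delivery for ChR2 and YFP mice.
4. Match postpartum day and time of day across groups, since maternal behaviour changes as pups grow.
5. For each test, briefly remove the litter and keep it warm. Place two of her pups opposite the nest and record for five minutes from first snout contact. Stop immediately if a pup is bitten, and return the litter afterwards.
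6. Score pups retrieved, retrieval latency and time in the nest with pups, blind to group. Keep failures to retrieve as latencies censored at 300 seconds.
7. Test the group-by-light interaction, accounting for repeated measures and session order. For nest time, the effect is the mean OFF minus ON difference in ChR2 dams, less the same difference in YFP dams. Report its confidence interval, and use a survival model for latency.
8. Check locomotion, viral expression and fibre placement. Compare OFF sessions that followed stimulation with baseline to look for carryover.

Your conclusion will apply to experienced mothers. If the effect is small, report that for dams without assuming that virgins would respond the same way.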